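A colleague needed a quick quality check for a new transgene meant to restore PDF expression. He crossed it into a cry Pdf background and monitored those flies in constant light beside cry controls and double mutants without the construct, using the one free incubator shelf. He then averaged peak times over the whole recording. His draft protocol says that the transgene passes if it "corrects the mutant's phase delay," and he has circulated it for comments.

Flies missing both CRY and PDF have no fixed phase delay in constant light. Their peak can fall hours behind controls when the light is dim and hours ahead when it is bright, although the controls remain almost stationary. On a different shelf, the defect this protocol expects could be reversed or too small to see.

He should test all three genotypes at around 30, 300 and 1,000 lux at tube level, using about 30 flies per group and matching temperature and entrainment. He should also replace the whole-record average with individual cosine peaks from day two, since the unrescued rhythms soon decay. For each intensity, he can subtract the cry circular mean from each other genotype's, wrap the result between −12 and +12 hours, and bootstrap flies to test for changes across intensities. Period and rhythmicity belong alongside these values.

A convincing rescue would keep the transgenic flies near the controls across the range, including where unrescued flies depart from them, and would do so again in a second series.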